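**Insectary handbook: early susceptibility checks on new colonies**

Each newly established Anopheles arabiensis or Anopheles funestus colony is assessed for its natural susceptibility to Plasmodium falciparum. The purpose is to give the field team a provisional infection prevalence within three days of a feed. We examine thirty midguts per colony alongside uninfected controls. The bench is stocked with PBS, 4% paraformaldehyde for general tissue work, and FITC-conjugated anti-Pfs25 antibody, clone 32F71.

1. Keep guts out of paraformaldehyde. It apparently stops 32F71 recognising ookinetes and may affect oocysts too, so a susceptible colony could appear resistant.
2. Dissect at 56–62 hours and stain whole, unfixed guts in titrated antibody in PBS, initially for 30 minutes at room temperature. Surface Pfs25 needs no detergent.
3. Wash and count green-rimmed oocysts promptly within containment, because unfixed tissue deteriorates.
4. Include known infected guts, because uninfected controls cannot expose failed staining.
5. Check cage mates on day 10. Plentiful oocysts overturn an early negative.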